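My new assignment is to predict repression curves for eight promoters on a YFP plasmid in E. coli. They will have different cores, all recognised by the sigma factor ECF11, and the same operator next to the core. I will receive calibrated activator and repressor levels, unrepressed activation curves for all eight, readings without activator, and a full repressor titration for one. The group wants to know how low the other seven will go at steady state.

Curves like these come from a contest at the promoter: the activator recruits transcription, and rising repressor shuts it out. Do I need anything beyond that?

I would if T7 polymerase were reading these promoters. It keeps transcribing at saturating repressor, leaving a floor that depends on the operator and grows with drive, x, the activator level divided by the core's activation constant. Then I would add δx for each repressor and operator arrangement and test the floor on a very different core.

These cores are read by ECF11, though, and with ECF11 that term is negligible. I do not need to know why T7 leaks to leave it out. My model for output G at repressor level R is

G = β + αx^m/[1 + x^m + (R/K_R)^n].

I will take background β from the readings without activator, and fit amplitude α, exponent m and the activation constants from the ECF11 curves. The titration gives K_R and n. I will then substitute each core's drive and report the seven curves from ordinary competitive binding.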